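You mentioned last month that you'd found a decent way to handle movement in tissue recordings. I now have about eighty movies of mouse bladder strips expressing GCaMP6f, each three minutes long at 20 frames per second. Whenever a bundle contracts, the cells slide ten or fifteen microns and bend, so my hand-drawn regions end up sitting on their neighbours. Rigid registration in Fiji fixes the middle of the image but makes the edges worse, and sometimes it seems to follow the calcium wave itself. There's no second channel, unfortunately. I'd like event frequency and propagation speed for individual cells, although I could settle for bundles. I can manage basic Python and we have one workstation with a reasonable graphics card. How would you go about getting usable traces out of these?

I'd use non-rigid registration, estimating movement from a copy with the calcium activity suppressed. I can't see our earlier conversation, so this may differ from that suggestion.

Make the copy by taking the logarithm of each lightly smoothed frame and subtracting a Gaussian blur, with sigma around one or two cell widths. This favours edges and texture over broad waves. Build a reference from 20 to 50 quiet frames, calculate displacement with OpenCV's DIS optical flow, and apply it to the original frames with remap. Your CPU will do. If strong contractions lose tracking, initialise each frame with the previous displacement. NoRMCorre in CaImAn is a good alternative for gentler bending.

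Draw narrow centrelines along cells in the reference and extract ΔF/F kymographs. Count events above roughly four noise standard deviations, and get speed by fitting half-rise time against distance and inverting the slope. At 20 frames per second, a 100 µm path only resolves speeds up to about 500 µm/s, so measure faster waves along bundles.

Tune on three movies, including your worst, before batching. Landmarks should stay still while waves keep travelling. Discard periods where cells leave focus, and subtract that time when calculating frequency. Where cells still swap places, use bundle regions.

For future recordings, about 10 µM wortmannin reduces contraction while largely sparing calcium signals.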